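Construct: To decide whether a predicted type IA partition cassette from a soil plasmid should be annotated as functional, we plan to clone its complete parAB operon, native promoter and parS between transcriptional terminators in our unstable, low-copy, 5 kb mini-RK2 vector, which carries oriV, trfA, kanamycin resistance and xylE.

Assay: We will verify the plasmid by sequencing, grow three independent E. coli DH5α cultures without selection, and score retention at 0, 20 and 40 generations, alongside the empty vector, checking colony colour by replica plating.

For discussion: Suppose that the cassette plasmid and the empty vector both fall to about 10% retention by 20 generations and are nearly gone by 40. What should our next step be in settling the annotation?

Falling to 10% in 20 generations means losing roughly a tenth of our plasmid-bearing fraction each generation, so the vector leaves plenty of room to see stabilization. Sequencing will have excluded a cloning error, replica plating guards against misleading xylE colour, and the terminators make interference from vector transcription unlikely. But what might pass outward from the cassette that a terminator would not stop? ParB itself could. In type IA systems it loads at parS, travels along the adjoining DNA and can shut down nearby promoters. We have placed parS within a few kilobases of trfA, so there is a real risk that active ParB depresses replication enough to conceal its own contribution to partition. All three cultures would reproduce that artefact, and the sequence would look perfect.

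We should therefore leave the annotation as predicted and retest with ParB confined. Bound Lac repressor is a convenient roadblock, so we would put a high-affinity lac operator on each side of the complete cassette and add lacIq to the backbone, rather than trust the host to keep both sites filled. The medium must contain no IPTG, which would release the repressor. We would score retention at 0, 20 and 40 generations beside a matching empty vector. If the confined cassette now holds the plasmid in the population, we can annotate it as functional.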